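Search a whole tissue for variants that alter DNA accessibility, and you may wrongly dismiss a regulatory protein used by one cell type. Unrelated variants swamp those affecting its binding sites, until you test that cell type's regions separately.

Similarly, stimulated worm neurons can lose a fluorescent peptide while the scavenger cells collecting it get no brighter, probably because other neurons keep secreting and the scavengers digest their cargo. The first total, and probably the second, buries a specific change among other contributions.

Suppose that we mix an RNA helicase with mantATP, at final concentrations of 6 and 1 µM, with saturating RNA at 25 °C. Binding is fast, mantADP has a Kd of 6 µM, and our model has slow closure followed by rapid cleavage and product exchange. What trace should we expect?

Again, several processes feed one reading and may obscure each other. Closure is our specific change, and release, like digestion in the scavengers, removes signal. Half the product will be free and dimmer. After the binding jump, therefore, we might see a weakened rise, nothing, or a fall, depending on brightness values that we don't know. None would refute closure.

We can't sort these molecules as we would cell types, so reduce the loss. Find a hydrolysable analog whose diphosphate Kd is well below the enzyme concentration: 0.6 µM would retain 91%. Our model predicts that any resulting rise will match the cleavage rate. Test which comes first using ATPγS bearing that label. If hydrolysis is negligible and the rise survives, it supports closure before cleavage.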